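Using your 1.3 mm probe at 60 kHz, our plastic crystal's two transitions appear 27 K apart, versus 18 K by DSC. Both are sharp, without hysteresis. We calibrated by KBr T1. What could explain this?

My best bet is that the KBr T1 scale is stretched, so the sample moves only 18 K when your calibration says 27 K. A constant offset from frictional heating wouldn't change the gap, and a large gradient would smear the transitions.

Near room temperature, 79Br T1 is about 75 ms and changes by only about 0.5% per kelvin, and the usual Thurber and Tycko equation was established only up to about 296 K. Under MAS it can overstate a span by as much as yours, even while tracking the set points. This may not hold in every probe, so check yours.

The quickest test is to measure the KBr shift and T1 at the two set points where you see the transitions, with the same speed and flows, allowing ten minutes to settle. At -0.025 ppm/K, a difference of 0.45 ppm points to 18 K, and 0.68 ppm to 27 K. Repeat the first point to check for field drift. Better still, put a little KBr in with the sample, if they're compatible. For T1, use a recycle delay of at least 0.5 s, sample the full recovery and let the inversion efficiency float.

Then settle the scale with neat methanol in a sealed rotor. From about 180 to 330 K, T = 409.0 - 36.54Δ - 21.85Δ², where Δ is the hydroxyl to methyl separation in ppm. Adopt that scale if a second method supports its span within 1 to 2 K.

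Also check how the calibration was applied. In a 1.3 mm probe, the bearing and drive gas can pull the sample towards room temperature, so it moves less than the set point. A single offset, or a curve taken at another speed or gas flow, misses this. You need several points spanning both transitions under your exact conditions.

If the gap is real, consider centrifugal pressure, which reaches roughly 10 MPa at the rotor wall. Plastic crystal transitions can shift several kelvin under that, each differently, although I'd expect some broadening. Repeat at 20 and 40 kHz, recalibrating each time, since the effect scales with speed squared. If the gap stays at 27 K, run DSC on the recovered material to check for water uptake or a different polymorph, comparing onsets on slow heating.

Meanwhile, you can use the two DSC onsets as provisional calibration points between the transitions.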